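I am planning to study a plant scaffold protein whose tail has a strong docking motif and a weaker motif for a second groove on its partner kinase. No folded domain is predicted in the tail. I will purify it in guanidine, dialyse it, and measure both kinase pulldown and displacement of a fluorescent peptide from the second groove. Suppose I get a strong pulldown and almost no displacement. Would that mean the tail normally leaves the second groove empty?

Data like these arise when an anchor holds the complex together while the second motif seldom occupies its site. That could be the biology, or it could reflect my preparation. His-TAT-NOS1AP[400–506] made by a denaturing protocol competes for the nNOS PDZ pocket about thirtyfold more weakly than native material, with only about a threefold loss in no-wash pulldown binding. I cannot assume that my plant tail behaves likewise, but looking flexible does not exempt it.

What I need most is a native batch of the identical construct, made by a working lysozyme-based protocol. I will measure the probe's dissociation constant with my kinase, titrate both batches at matched soluble concentrations in one buffer, and fit competition constants from the polarization curves. I will also check the guanidine product's intact mass.

If the native batch competes much better, the empty groove reflects my purification protocol. If both compete poorly while unlabelled probe peptide competes well, weak occupancy becomes a credible property of this construct. I will make the native batch before interpreting anything.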